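What can go missing before an analysis begins? In functional MRI, software discards dim parts of the image on the assumption that they lie outside the brain. EEG equipment worn in the scanner can darken real cortex, probably through its cables. That cortex is never tested, and appears inactive on the final map.

In genomics, mobile DNA elements sometimes carry neighbouring sequence with them to a new site. Searches for these events commonly demand a minimum length and a single match in the genome. Real segments that are tiny, or present in several copies, go uncounted.

Both rules describe a typical true case and then treat the description as compulsory, so their mistakes fall on one class.

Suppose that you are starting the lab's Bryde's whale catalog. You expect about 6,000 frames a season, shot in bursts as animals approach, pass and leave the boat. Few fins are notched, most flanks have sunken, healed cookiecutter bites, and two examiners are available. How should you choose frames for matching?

The ready-made choice is the fin matcher's rule of close, broadside and complete. That would be our brightness mask or minimum length, and angled views of scars would be our dim cortex or short segments. Losing them could split one whale into two identities and inflate the catalog.

Dim cortex is merely still usable, whereas an oblique frame may be the best one. On Rice's whales, depressed bites can be clearer at an angle, probably because shading reveals them. The evidence is qualitative, so check it on our species.

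1. Keep frames with readable detail at any angle or distance. An oblique frame does not duplicate a broadside one.
2. Grade body marks by adding focus (1, 4 or 9) and contrast (1, 3 or 9). A sum of 12 or more is poor.
3. Score angle and fin visibility separately, for the fin grade only.
4. Follow known scars through several surfacings, and note where they become unreadable.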